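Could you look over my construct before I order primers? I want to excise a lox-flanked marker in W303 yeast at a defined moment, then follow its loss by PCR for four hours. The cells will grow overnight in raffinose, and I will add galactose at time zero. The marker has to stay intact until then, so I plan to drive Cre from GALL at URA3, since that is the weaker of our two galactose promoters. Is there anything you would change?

I would change the promoter to full-length GAL1. GALL is about 50-fold weaker when induced, but in raffinose it leaks more, so it would give you more Cre during the overnight growth. Excision is permanent, and every cell that recombines early passes the change to its descendants.

Integrate GAL1-Cre at URA3 and verify that there is only one copy. Maintain the strain on glucose, where the promoter is tight, and move it into raffinose only to prepare for an induction. Allow for a somewhat longer lag than GALL would have.

Plate a sample on glucose at the end of raffinose growth and count the colonies that have already lost the marker. Do the same for an uninduced culture at four hours. If there are too many, try less time in raffinose first, and then a second layer of control over Cre.

Any other promoter should be judged with a stable fluorescent reporter in your raffinose medium, although even low fluorescence cannot exclude rare excisions. Order the primers for GAL1, and keep both colony counts in the protocol.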